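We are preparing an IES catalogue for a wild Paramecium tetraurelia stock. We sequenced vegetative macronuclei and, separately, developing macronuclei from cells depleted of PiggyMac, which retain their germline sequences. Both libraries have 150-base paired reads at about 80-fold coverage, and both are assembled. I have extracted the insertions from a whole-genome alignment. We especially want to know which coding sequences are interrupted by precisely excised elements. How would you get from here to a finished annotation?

Your insertions arise because excision removes the DNA between two TAs and leaves one TA in the somatic genome. Usually each event produces its own alignment gap. When only a few retained bases separate two IESs, however, the aligner merges them. Cutting at the outermost TAs then removes the spacer and a TA that should remain, so the usual filter loses both elements. This can happen within exons.

1. Realign each insertion locally and examine every equivalent gap placement. Accept those for which one TA-bounded deletion gives the somatic sequence, and keep the rest.
2. Map the reads from depleted cells to the somatic assembly and locate excess alignment ends. Do not demand a TA. With clean calls, around 99% can fall at one anyway, which gives you a quality check.
3. Compare the lists. For each site found only by reads, fetch its rejected insertion or assemble the local reads.
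4. Give most of your attention to testing these sites and the other rejects as tandem pairs. Find two nearby TAs at the somatic junction, then search within the germline segment for two TAs enclosing the identical spacer. Try spacers from one base up to the shortest distance your aligner reliably resolves.
5. Accept two IESs if each is TA-bounded and reaches your confident minimum, about 26 bp counting one TA. Their lengths must add up to the net insertion, and removing both must reproduce the somatic sequence exactly. Flag sites with several solutions.
6. Require reads across the spacer and outer junctions, because AT-rich DNA readily gives accidental matches. Amplify and sequence some discordant sites from a separate DNA preparation. This matters because the splitting rule has not been benchmarked and the genome-wide frequency of pairs is uncertain.

Finally, estimate sensitivity with previously cloned IESs, bearing in mind that a small set may include no pairs. Treat nested elements separately, since finding them takes excision intermediates or a line retaining the outer element.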